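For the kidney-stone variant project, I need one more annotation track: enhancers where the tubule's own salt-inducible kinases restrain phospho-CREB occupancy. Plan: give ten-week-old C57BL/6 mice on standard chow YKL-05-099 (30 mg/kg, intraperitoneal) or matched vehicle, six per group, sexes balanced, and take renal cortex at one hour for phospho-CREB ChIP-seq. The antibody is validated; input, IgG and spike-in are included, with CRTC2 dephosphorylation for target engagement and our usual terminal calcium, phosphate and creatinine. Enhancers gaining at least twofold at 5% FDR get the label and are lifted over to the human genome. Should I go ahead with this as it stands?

The label says that kinases inside the tubule restrain these enhancers, so I need to consider what else an injection could do to produce the same gain. SIKs act mainly on CRTC coactivators rather than on CREB phosphorylation, which might make my readout insensitive. Still, nuclear CRTC can stabilize CREB on DNA, and missing some sites is tolerable for an annotation track. Cell composition worries me even less, since cortex is mostly tubule and an hour is too short to change that appreciably. Liftover will lose enhancers, but that chiefly costs coverage.

The harder issue is that the drug reaches the whole mouse. SIKs operate in bone, liver and endocrine tissues, and inhibiting them could shift the hormones arriving at the kidney. Parathyroid hormone matters most, because it changes within minutes and strongly drives cAMP and CREB phosphorylation in cortical tubules. If it rises after dosing, treated kidneys receive a stimulus that vehicle kidneys never see. The resulting peaks would be reproducible and would sit near mineral-handling genes, exactly where I would be most inclined to believe a stone variant.

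Would my controls catch that? PTH signaling itself inhibits SIKs through PKA, so CRTC2 would be dephosphorylated by either route. Normal terminal calcium and phosphate would not exclude a hormone pulse, and input, IgG and spike-in only establish that the occupancy change is real. Even a terminal PTH measurement could miss an earlier surge, and it would leave other circulating signals unexamined. I do not know that such a surge occurs, since findings on it conflict from lab to lab, but I am confident this design cannot distinguish it from the mechanism my label asserts.

I won't run it as it stands. I'll move the one-hour comparison into freshly isolated cortical tubules, splitting each mouse's preparation between drug and vehicle in identical medium and keeping the same ChIP controls. Because isolation can itself disturb CREB signaling, I'll first confirm that rested tubules retain phosphorylated CRTC2 and lose it on treatment, then build the track from those paired gains.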